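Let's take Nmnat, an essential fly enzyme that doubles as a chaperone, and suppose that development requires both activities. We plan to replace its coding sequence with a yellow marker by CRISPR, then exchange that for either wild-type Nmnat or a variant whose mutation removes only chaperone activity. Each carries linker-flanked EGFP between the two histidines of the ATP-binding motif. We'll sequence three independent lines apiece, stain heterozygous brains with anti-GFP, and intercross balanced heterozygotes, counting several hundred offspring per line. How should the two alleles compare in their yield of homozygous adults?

Follow the protein from your repaired locus to the adult count. Both alleles should be transcribed and translated, and sequencing will confirm that they were built as designed. The resulting enzyme must then bind ATP to make NAD, and this is where the tag's position matters. The two histidines belong to the short, conserved HxxH-type motif, whose precise spacing lets them contact ATP's phosphates and stabilise the reaction. Internal EGFP is often tolerated in a surface loop, but here it puts roughly 240 residues plus linkers between side chains that must sit together in the active site. Flexible linkers are very unlikely to restore that geometry, so both proteins should be essentially inactive as enzymes.

Your checks would not reveal this. Anti-GFP can stain an inactive fusion perfectly well, and heterozygotes live on the normal copy carried by the balancer. Homozygotes have only their maternal supply, and once that runs down they lack an activity that development requires, whether or not chaperone function survives. All three independent lines share the same defect.

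I would therefore expect essentially no homozygous adults from either allele, with only balanced offspring emerging. The intended contrast, about one third homozygotes for wild type and none for the variant, will not appear, and the lethality will say nothing about the chaperone requirement. Use untagged alleles, or move EGFP to a terminus or a surface loop far from the active site, and confirm that the wild-type version gives viable homozygotes before interpreting the variant.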